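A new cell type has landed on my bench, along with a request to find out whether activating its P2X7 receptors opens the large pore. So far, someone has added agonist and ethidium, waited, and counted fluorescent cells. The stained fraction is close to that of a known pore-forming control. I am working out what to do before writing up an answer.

I must add a larger dye, such as TO-PRO-3, in parallel wells of both cell types. Ethidium is small enough to enter cells with restricted permeability, so matching counts cannot establish the pore. I will film both dyes and compare onset times, because endpoints hide delays. Antagonist-sensitive uptake of both would support the pore. If my cells admit only ethidium while the control admits both, I will report no detectable large pore under these conditions, then stimulate longer to check for slow entry.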